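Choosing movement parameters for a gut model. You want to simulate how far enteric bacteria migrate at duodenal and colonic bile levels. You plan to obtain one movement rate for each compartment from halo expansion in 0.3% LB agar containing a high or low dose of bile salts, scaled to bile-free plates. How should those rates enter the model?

Entered directly, they risk building a plate artifact into every prediction. As little as 0.1% bile salts can weaken this agar and expand halos, possibly through reduced resistance, a wetter surface or changed swimming.

Compare how far identical beads sink into sterile plates at each dose, using equal times at assay temperature. Where bile softens the gel, first try extra agar to restore the control depth, then measure expansion on control, original and corrected plates. Fit the model to gels of equal firmness, and label its parameters as spreading rates.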